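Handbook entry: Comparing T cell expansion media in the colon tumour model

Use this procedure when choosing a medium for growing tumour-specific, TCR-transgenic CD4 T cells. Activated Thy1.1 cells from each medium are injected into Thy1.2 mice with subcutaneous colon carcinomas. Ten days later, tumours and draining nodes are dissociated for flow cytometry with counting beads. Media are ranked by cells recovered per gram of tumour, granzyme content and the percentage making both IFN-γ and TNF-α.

Identify donors by Thy1.1 before looking at CD4. Within a week, activated donors in tumours can include many CD4-negative cells that kill better but co-produce cytokines less often. Excluding them lowers apparent recovery and cytotoxicity, inflates polyfunctionality and could change which medium wins.

1. Record each culture's purity and CD4 expression before injection, since the products may already differ.
2. Process harvested tissue without CD4 selection beads. Discarded cells cannot be restored during analysis.
3. Gate live singlets and then all Thy1.1-positive events, using tumour-bearing mice given no cells to set the boundary. This step matters most, because widening a CD4 gate to include dim events still excludes negative ones.
4. Split donors by CD4 in an unstimulated aliquot, as restimulation can reduce staining. Record the negative fraction, f, for every sample.
5. Report counts, granzymes A and B, and peptide-induced cytokines for all donors and both subsets. Rank media on the totals. Total donors equal the CD4-positive count divided by (1 − f), and an overall frequency is (1 − f) × the positive subset's frequency + f × the negative subset's frequency.
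6. Verify that negative donors express TCRβ, respond to cognate peptide and lack CD8, B-cell, NK, myeloid and erythroid markers, to exclude contaminants. Stain CD4 after permeabilisation to look for internalised protein.
7. Test killing directly, since granzyme is only a proxy. Sort both subsets and incubate each for 16 hours, at ten effectors per target, with an equal mix of differently labelled MHC-II-positive targets bearing cognate or irrelevant peptide. Percent killing is 100 × (1 − R/R₀), where R is the surviving cognate-to-irrelevant ratio with effectors and R₀ is that ratio without them.

Support comes from limited mouse melanoma work, so your own f determines its importance in colon tumours. If f is negligible, both gates will give similar answers.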